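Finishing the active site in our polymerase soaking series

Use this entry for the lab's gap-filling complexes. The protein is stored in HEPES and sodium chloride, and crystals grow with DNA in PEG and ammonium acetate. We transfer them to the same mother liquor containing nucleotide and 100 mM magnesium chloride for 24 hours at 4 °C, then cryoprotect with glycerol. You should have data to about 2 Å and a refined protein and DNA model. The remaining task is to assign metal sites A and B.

Ordinary assignment is appropriate for this series. Crystals grown in concentrated calcium need a calcium/magnesium mixture tested at site A, since calcium can stay in the majority there even after site B exchanges and product forms. Ours grow in ammonium acetate and meet no calcium at any stage, so leave it out of the model.

1. Record the cations on the crystal's preparation sheet, because they define the candidates. This protocol supplies magnesium and sodium as its only metals. Site A may also be empty.

2. Inspect an omit map and place magnesium wherever the density and surrounding oxygens support a metal. Omitting the ions first reduces bias toward what you expect to see.

3. Refine site A, site B, and the reactant/product fractions separately. Product collects over the whole soak, so it need not match the metal present at freezing. Keep each metal's B-factor near those of its ligands, and rerun from different occupancies, because the two parameters can compensate for one another.

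4. Review the difference map. Magnesium and sodium ions both have ten electrons, so either should account for a filled site. Negative density suggests that the modeled occupancy is too high.

5. Measure metal-oxygen distances under loose restraints, because tight ones merely return their target values. Distances near 2.1 Å with octahedral coordination support magnesium. Distances of 2.3-2.5 Å without excess scattering support sodium in these crystals, and values in between may reflect a mixture of the two.

6. Look over the anomalous difference map if one is available. Neither metal gives much signal, so expect little at either site and do not use this map to choose between them. No additional data collection is needed.

7. Accept the assignment that fits both density and geometry, whether that is magnesium, sodium, or a vacant site. Report occupancies as approximate, since this resolution does not determine them precisely.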